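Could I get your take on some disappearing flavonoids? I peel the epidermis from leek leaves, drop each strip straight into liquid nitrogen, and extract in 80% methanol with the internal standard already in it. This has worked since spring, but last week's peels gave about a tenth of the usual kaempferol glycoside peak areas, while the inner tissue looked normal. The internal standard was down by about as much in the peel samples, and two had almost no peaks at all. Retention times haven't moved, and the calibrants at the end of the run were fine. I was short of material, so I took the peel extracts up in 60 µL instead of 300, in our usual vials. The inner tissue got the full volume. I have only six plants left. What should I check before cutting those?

The needle probably isn't reaching properly into 60 µL in your usual vials. That would explain the internal standard dropping too, and the nearly blank runs.

1. Transfer the leftover peel extracts to conical inserts, tap out bubbles, check needle depth and reinject. If they've dried, redissolve them first.
2. To confirm, inject one calibrant at 60 and 300 µL fills in the usual vials.
3. If both fills agree, dilute a peel aliquot fivefold and inject from an insert. Recovery of the internal standard to its usual area points to ion suppression from the concentrated extract.

Leave the plants until then. Last week's analyte to internal standard ratios may still be usable wherever both peaks are well above noise.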